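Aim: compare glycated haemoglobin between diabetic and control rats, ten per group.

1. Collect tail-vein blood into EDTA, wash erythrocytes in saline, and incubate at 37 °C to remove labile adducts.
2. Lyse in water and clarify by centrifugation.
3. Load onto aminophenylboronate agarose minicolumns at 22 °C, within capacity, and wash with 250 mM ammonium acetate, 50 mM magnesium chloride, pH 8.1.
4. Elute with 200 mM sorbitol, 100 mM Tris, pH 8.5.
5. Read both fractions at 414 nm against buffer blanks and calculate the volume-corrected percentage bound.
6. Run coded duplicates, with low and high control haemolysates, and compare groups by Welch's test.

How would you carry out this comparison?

The first consideration is whether a method familiar from human blood transfers to rats. Rats have several haemoglobin components, which complicates separations based on charge. Boronate instead binds the cis-diols of attached sugar, so that heterogeneity should matter little. It measures total glycated haemoglobin rather than HbA1c alone, which matches your aim.

Free glucose could compete for the resin, and labile adducts could make the result sensitive to recent glycaemia, particularly in diabetic animals. Washing and incubating the cells addresses both. Rat haemoglobin also crystallises relatively readily, but water lysis dilutes it, clarification removes insoluble material, and there is no strong reason to expect a selective loss large enough to distort this comparison.

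The column chemistry is appropriate. Ammonium acetate at pH 8.1 supports boronate binding, magnesium limits unwanted charge effects, and both temperature and load are controlled. Tris can compete for boronate, but it appears only during elution, where it helps sorbitol displace the bound protein. The EDTA is washed away before it could affect the magnesium.

At 414 nm you are reading haem, so traces of glycated plasma protein will contribute essentially nothing. The modest difference between the buffers is unlikely to bias absorbance appreciably, and it applies to both groups. The control haemolysates should reveal drift in column performance, while Welch's test accommodates the wider spread likely among diabetic rats.

I would carry out the comparison as written. For each run, multiply each fraction's blanked absorbance by its volume and any dilution factor, then express the bound amount as a percentage of bound plus unbound. Average the duplicates to give ten values per group, and report the difference in total glycated haemoglobin with its confidence interval. I am fairly confident that the risk of a misleading result from these steps is low.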